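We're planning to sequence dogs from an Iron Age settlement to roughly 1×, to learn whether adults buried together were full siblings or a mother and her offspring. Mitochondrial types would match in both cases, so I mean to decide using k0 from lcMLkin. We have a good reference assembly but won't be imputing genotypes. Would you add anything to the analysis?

Yes, inspect sharing along the chromosomes. In comparable human data, lcMLkin occasionally files a parent and child under siblings, even with plentiful SNPs and otherwise correct clusters. My own suspicion falls on genotype errors, and I wouldn't assume dogs are exempt.

Without imputation, skip the ancIBD search for segments over 12 cM used in humans, and plot mismatch rates in 1 Mb windows against secure pairs of similar coverage. Mother and offspring should stay level and siblings fluctuate, though your data may blur that contrast. Keep calls matching the profiles and other relatives, and report the rest only as first-degree.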